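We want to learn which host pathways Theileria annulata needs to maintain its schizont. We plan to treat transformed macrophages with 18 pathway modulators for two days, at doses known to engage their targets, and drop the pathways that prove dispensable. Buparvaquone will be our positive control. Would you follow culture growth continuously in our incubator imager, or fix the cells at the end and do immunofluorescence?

With growth curves, you would learn of a change in one partner only if the other reacted to it. A method with that sort of added hurdle reports nothing for real effects that fail to clear it. Some enzymes that activate amino acids look dead in an isotope exchange assay, probably because it needs them to work in reverse as well, although they perform the forward reaction.

Your hurdle is slowed macrophage division. A modulator could shrink the schizont without causing it, and you would cross off precisely the kind of pathway you hope to find.

Choose immunofluorescence. Normal host growth over several days is compatible with a drop in Theileria load on the scale that buparvaquone produces, possibly because the nuclei left behind are enough to sustain it. Whether any of your modulators does this can be settled only by looking at the parasite. Stain all 18 treatments and both vehicle and positive controls with DAPI, anti-H3K18me1 and ideally a schizont surface marker. Count parasite nuclei in 50 or more cells per condition in three experiments, and keep every pathway whose modulator clearly lowers nuclei per cell, even if the culture thrives.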